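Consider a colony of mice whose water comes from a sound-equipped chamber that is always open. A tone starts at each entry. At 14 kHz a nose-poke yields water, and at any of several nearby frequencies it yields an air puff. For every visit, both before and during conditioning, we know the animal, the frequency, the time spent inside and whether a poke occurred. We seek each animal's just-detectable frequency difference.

Entry alone starts the tone, so nothing guarantees that the mouse came to drink. A missing poke can therefore reflect either a decision or a lack of interest.

Let an engaged mouse withhold with probability h on punished visits and f on safe ones. Its sensitivity is d′ = z(h) − z(f), where z is the inverse normal cumulative distribution.

Now let a fraction u of visits be unengaged and always pokeless. The observed hit and false-alarm rates become

H = u + (1 − u)h and F = u + (1 − u)f.

Both move toward one, but F moves further. An unbiased mouse with d′ = 1 has h ≈ 0.69 and f ≈ 0.31. Setting u = 0.2 gives H ≈ 0.75 and F ≈ 0.45, so d′ appears to be about 0.8. A larger frequency difference is then needed to reach 1, and the threshold is overestimated.

Recovering h and f requires bringing u near zero. Unengaged visits tend to be very short, which suggests the procedure.

1. Plot safe-visit durations from before conditioning, separately for visits with and without pokes.
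2. Before scoring, place a cutoff above the narrow early peak, such that almost no shorter visits contain pokes. If no such peak exists, leave the data unfiltered.
3. Delete all shorter visits, irrespective of tone and response.
4. For each animal and frequency difference, estimate H and F from the same days as (pokeless visits + 0.5)/(visits + 1), which keeps z finite.
5. Calculate z(H) − z(F) and interpolate to where it equals 1.

This derivation assumes that brevity is independent of the tone. However, a mouse can hear the punished tone and flee, in which case deletion removes a true hit. A larger excluded fraction among punished visits points to this, and a collapse in H is reason to distrust the filter. The corrected threshold is thus no ground truth. Check adjacent cutoffs, and report it together with the threshold from all visits.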